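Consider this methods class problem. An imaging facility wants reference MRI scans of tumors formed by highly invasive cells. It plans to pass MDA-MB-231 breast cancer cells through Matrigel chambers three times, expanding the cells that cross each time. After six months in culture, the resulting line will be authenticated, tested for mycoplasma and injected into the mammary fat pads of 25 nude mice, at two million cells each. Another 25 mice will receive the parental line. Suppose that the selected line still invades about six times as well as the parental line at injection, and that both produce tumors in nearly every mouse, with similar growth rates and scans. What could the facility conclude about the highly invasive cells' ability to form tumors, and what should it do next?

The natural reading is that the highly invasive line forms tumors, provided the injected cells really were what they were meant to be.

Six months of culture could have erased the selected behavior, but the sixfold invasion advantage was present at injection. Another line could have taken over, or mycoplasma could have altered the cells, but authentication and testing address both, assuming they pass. Does any of that show that all the injected cells were highly invasive? Three passes through Matrigel enrich a population without cloning it. The sixfold advantage is an average that a mixture could give, and leftover parental-like cells would pass authentication because they are also MDA-MB-231. The mouse then selects again, this time for survival and growth in a fat pad. If the leftover cells won, take, growth and scans would resemble the parental group, just as described. Equally tumorigenic invasive cells would give the same result.

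The facility can therefore conclude with confidence only that the selected population forms tumors. Which cells built them is unknown.

Before injecting, it should compare the two lines by DNA content and copy number to seek a heritable marker of the enriched cells, using barcoded clones of measured invasiveness if none exists. It should then compare the marked share of the inoculum with that among the human cells of each tumor. Only scans of tumors dominated by those cells should become references for highly invasive cells. Their disappearance would show that they lose within this mixture, leaving open whether they can form tumors alone.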